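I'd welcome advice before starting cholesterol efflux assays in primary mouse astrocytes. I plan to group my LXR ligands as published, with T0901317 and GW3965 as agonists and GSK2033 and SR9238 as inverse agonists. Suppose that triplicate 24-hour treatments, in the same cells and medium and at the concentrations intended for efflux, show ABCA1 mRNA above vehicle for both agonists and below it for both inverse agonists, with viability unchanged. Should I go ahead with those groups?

Yes. Published classes cause trouble when they are used in place of a measured response. For example, BE1218 shares its scaffold and inverse agonist label with GSK2033 and SR9238, but it partially activates an ABCA1 reporter in CCF-STTG1 cells while they suppress it. Nor could you simply have assumed that directions from that reporter apply to primary astrocytes.

In the case you describe, you have the measurement that decides the matter. It covers the endogenous gene in your own cells, medium and concentrations. T0901317 induces ABCA1, the cells are healthy, and every ligand goes the way its label predicts. Coactivator assays would not change those assignments, and you don't need to know why the two suppressors work in order to group them.

Keep the medium, doses and 24-hour treatment as they are, include vehicle wells on each efflux plate, and express each ligand's efflux relative to those wells. Proceed with T0901317 and GW3965 as the ABCA1-raising group and GSK2033 and SR9238 as the ABCA1-lowering group.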